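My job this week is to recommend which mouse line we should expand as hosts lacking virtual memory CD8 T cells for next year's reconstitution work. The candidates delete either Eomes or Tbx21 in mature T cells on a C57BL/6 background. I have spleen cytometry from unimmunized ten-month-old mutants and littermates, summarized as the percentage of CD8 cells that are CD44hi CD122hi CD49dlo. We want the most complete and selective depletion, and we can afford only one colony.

It is tempting to choose whichever line has the emptiest gate, but that could reward the wrong thing. The gate counts Ly49+ CD8 Tregs together with Ly49− virtual memory cells. Both need Eomes, whereas the Tregs seem able to do without T-bet. The Eomes line could therefore win by removing a regulatory population we want to keep, while the Tbx21 line could look leaky because it spares that population. At ten months the Tregs are around their peak, so I cannot treat them as a small background. The spreadsheet cannot settle this choice.

Before recommending anything, I need fresh spleens and the following work.

1. I will extend the panel with 14B11, which recognizes Ly49C/F/I/H, on a detector of its own. Since residual cells decide the matter, I will also stain Ly49A and Ly49G2.
2. I will take live CD3+ CD8β+ singlets through the CD44hi and CD122hi CD49dlo gates, then separate them by Ly49. Naive CD8 cells will show me negative staining, and NK cells positive staining.
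3. For each animal, I will find the Ly49+ share, f. Gate frequency × (1 − f) gives virtual memory cells, and gate frequency × f gives the Treg-enriched remainder. I will turn both into numbers per spleen.
4. I will compare CD122 intensity with littermates, in case cells have merely slipped below the boundary.
5. I will stain fixed cells for Helios, since Foxp3 misses these Tregs. Other labs have had mixed results, so I want to see strong enrichment in our Ly49+ fraction before trusting it.
6. I will repeat this at the intended host age, because Tregs wane after midlife while virtual memory cells keep increasing.

I will recommend the line that loses Ly49− cells most thoroughly while preserving Ly49+ numbers. I expect that to be Tbx21, but breeding should wait for those counts.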